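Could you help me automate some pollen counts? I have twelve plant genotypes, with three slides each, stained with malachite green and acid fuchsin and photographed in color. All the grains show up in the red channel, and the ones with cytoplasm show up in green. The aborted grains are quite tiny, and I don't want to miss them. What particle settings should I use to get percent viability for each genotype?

Give each channel its own minimum area. In some genotypes, viable grains bear little fuchsin-positive blobs, probably expelled cytoplasm, which appear only in green. One low cutoff counts them as viable grains, so all three slides can agree and still read high.

Inspect each genotype, and measure grains and blobs you have classified by eye. Put the red minimum beneath the tiniest aborted grains and the green minimum just beneath the smallest viable grain of any genotype. Calculate 100 × green / red, then verify it against manual counts within each genotype.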